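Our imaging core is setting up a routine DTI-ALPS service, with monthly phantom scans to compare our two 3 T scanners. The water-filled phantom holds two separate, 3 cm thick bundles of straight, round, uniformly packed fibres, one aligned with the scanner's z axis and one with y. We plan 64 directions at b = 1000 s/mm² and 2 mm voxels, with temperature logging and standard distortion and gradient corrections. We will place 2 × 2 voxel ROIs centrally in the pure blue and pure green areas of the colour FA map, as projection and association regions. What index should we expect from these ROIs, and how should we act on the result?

I start from the definition. The index is the mean of Dxx in the projection and association regions, divided by the mean of Dyy in the projection region and Dzz in the association region. My blue bundle runs along z, so its Dxx and Dyy are both radial diffusivities. My green bundle runs along y, so its Dxx and Dzz are both radial too. Round, uniformly packed fibres have no preferred transverse direction, so each bundle contributes equally to numerator and denominator. That gives 1, even if the two bundles differ in packing density.

Could the ROIs spoil this? They are 4 mm across, centred in separate 3 cm bundles, so I have neither crossing fibres nor appreciable partial volume. Tilt could leak axial diffusivity into a transverse term, but it enters as the sine squared of the angle. At 3 degrees that is about 0.3% of the axial-radial difference, which is minor with ordinary positioning. Temperature changes numerator and denominator together, and it is logged anyway.

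Four voxels per ROI will leave some scatter, but 64 directions at b = 1000 should constrain the tensor well, and the monthly repeats will measure that scatter. I am also using fixed-axis tensor elements, so noise cannot create the upward bias I would get by dividing sorted second and third eigenvalues. What remains is unequal gradient calibration between axes. Since b scales with gradient amplitude squared, a 1% error on x shifts the index by about 2%, and that is exactly the sort of scanner difference I want this check to reveal.

I expect an index of about 1.0 on both scanners and see little risk in going ahead as planned. I would treat that value as a pass, although it is lower than in healthy brain and says nothing about glymphatic function. A persistent departure or between-scanner difference beyond the repeat scatter would be my reason to investigate calibration, without rescaling patient values.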